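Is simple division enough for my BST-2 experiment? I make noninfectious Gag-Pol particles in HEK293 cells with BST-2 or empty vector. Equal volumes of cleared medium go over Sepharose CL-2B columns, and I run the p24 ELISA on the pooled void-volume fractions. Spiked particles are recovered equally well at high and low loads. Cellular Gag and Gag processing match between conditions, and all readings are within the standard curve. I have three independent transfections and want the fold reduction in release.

A p24 ELISA detects capsid protein whether or not it came from a particle. That matters when clarified medium goes directly onto the plate. BST-2 holds back particles but need not hold back free antigen, which may then make up most of the restricted sample. In that setting, a ratio of 5–8 can stand for a particle ratio of about 20–40, and it should be read as a likely lower limit. Labs differ on how much this happens, so anyone assaying whole medium should check what fraction pellets in each condition.

You, however, assay the void volume of a size-exclusion column. Particles emerge there, while soluble capsid protein enters the beads and elutes later. The free antigen has already been removed, so simple division is right. Your recovery control also addresses the worry that a sparse sample suffers greater losses, and matched processing means that poor detection of uncleaved Gag should not favor either condition.

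Proceed as usual.

1. Read each concentration from the standard curve, apply its dilution factor, and average the technical wells.
2. Multiply by the pooled fraction volume to obtain the amount of p24.
3. Within each transfection, divide the empty-vector amount by the BST-2 amount. Since cellular Gag matches, normalizing to it should change little.
4. Take the geometric mean of the three ratios, and show the individual values beside it.
5. Report this as the fold reduction in particle-associated p24, and describe the column step in your legend.

You do not need an additional spin, and you should neither scale the answer upward nor describe it as a minimum on account of free antigen. If you want to speak of particle numbers, state the ordinary assumption that particles from both conditions contain comparable amounts of Gag.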